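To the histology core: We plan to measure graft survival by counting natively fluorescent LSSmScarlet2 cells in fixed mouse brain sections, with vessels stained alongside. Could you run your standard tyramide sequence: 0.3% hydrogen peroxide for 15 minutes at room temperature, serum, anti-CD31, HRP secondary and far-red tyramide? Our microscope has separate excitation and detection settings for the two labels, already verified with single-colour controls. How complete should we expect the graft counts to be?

Thank you for the details. Bleed-through is the usual worry with two reddish labels, but your single-colour controls cover that.

What concerns us is that the molecule you will count has to sit through a treatment chosen for a different measurement. A reagent meant to inactivate one protein reaches all the others too, and a dose considered gentle on tissue may be ruinous to a label. Here the peroxide is aimed at endogenous peroxidase, but it will also reach LSSmScarlet2. Expect an undercount, possibly down to no visible cells, although the exact loss in fixed tissue isn't established. A healthy graft could appear to have died.

Even 0.3% peroxide for 15 minutes at room temperature can completely quench this reporter, and the variants that resist acid and denaturants are quenched too. We therefore suggest dropping the block and detecting CD31 with a far-red fluorophore-conjugated secondary. We would wash three times for 5 minutes in PBS, block for an hour in 5% normal serum with 0.3% Triton X-100, and then add your primary.

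Please send two spare sections first. We will image the same cells at identical settings before and after, giving one section the whole peroxide-free stain and the other buffer alone, and start the series once the dim cells prove to remain countable.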